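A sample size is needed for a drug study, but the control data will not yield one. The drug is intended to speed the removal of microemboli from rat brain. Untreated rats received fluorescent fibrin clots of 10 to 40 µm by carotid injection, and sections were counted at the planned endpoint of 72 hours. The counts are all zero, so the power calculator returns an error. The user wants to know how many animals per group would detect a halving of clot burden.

Small fibrin clots can fall below detection in rat vessels and parenchyma within 24 hours without any treatment. Endpoints of several days may work in mice, but if control rats have no clots left, no group size can reveal faster removal. Move the endpoint before calculating power. Adding a constant to the zeros will not help.

1. Run an untreated pilot with collections straight after injection and at 1, 3, 6 and 24 hours. Treat these times as provisional. Evidence in rats is scarce, and larger or lysis-resistant clots may last longer.

2. Add a fixed number of polystyrene beads of another color to every dose. Keep it low, because beads obstruct vessels and make the barrier leak. Exclude brains with few or no beads. Without this check, a zero could simply be a missed injection.

3. Verify that the earliest brains contain clots. If they contain only beads, investigate the clot suspension and whether its label survives processing.

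4. Count both particles in the same sections and calculate R, the number of clots divided by the number of beads, for each rat. Estimate the fraction remaining as R(t)/R(0), where R(0) is the mean for the earliest group. Watch for fragmentation, which raises counts and could disguise a drug's benefit.

5. Select a time when controls still hold plenty of clots, and dose the drug early enough to act by then.

6. Calculate group size from the data at that time. For 80% power at a two-sided 5% level, a first approximation is n = 16 × (SD/d)², where SD is the standard deviation between rats and d is half the control mean. Allow extra animals for failed injections, perhaps one in five until you know your own rate.

A lower ratio in treated rats would support faster clearance, but would not identify its route. If the drug is meant to promote extravasation over days, test it on beads instead.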